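When a dilute chlorine wound rinse is tested against suspended bacteria, the protein load standing in for wound fluid changes the result, and matching total protein does not ensure matching killing. For hypochlorite labelled <0.08%, the standard EN 13727 loads err in opposite directions relative to acute wound exudate, each diluted tenfold in the test. The clean load (0.3% albumin stock) overstates killing by roughly 3–5 log10. The dirty load (a stock of 3% albumin plus 3% erythrocytes) understates it, despite resembling exudate in protein content. A weaker rinse (<0.005% each of hypochlorite and hypochlorous acid) kills strongly under the clean load but is inactive in both acute exudate and the dirty load. Passing the clean test therefore doesn't show that such rinses work in exudate.

Peptone broth plus low albumin approximates acute exudate much better on average for the <0.08% rinse, and reproduces the weaker rinse's failure. Peptides may consume chlorine more readily than folded albumin does, or the broth may simply supply an intermediate amount of organic matter. Either way, set up the test as follows.

1. Prepare sterile broth containing 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride at pH 7.2. Go by the recipe, because a bicinchoninic acid (BCA) protein assay greatly underreads peptone.
2. Suspend the test bacteria in this broth instead of the standard diluent.
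3. Mix one volume of suspension with one volume of 3 g/L bovine serum albumin, without erythrocytes, and hold for two minutes at room temperature.
4. Add eight volumes of product, giving 2 g/L peptone and 0.3 g/L albumin. Neutralize samples at 1, 5 and 15 minutes and count survivors.

To check another product, compare equal inocula in broth and standard diluent, with the same albumin. Clearly less killing with broth shows that your result depends on the load, though not which load matches wounds.

The match is approximate, and is known for these two rinses against *Staphylococcus aureus* and *Pseudomonas aeruginosa*. It isn't established for undiluted exudate, bleeding wounds or biofilms. Against prediluted chronic exudate, the recipe understates killing of *S. aureus* by the <0.08% rinse and is no closer than the clean load.

The standard loads remain adequate in this test for 0.1% octenidine with 2% phenoxyethanol, 10% povidone-iodine and 0.04% polyhexanide. They also suffice to show a 5 log10 reduction by 0.2% hypochlorite with sea salt. For chlorine rinses below 0.08% intended for acute wounds, use peptone plus low albumin by default, and expect clean-load results to overstate killing.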